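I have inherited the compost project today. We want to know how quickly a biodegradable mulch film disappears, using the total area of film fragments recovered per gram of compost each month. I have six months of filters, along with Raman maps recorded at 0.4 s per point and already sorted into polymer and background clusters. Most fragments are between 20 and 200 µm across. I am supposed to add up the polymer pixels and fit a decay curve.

The 0.4 s exposure catches my eye. Signal weakens towards a fragment's edge, so rims probably landed in the background cluster, along with some entire fragments. I might be seeing only a third of the area. Smaller pieces have proportionally more rim, so mere crumbling could look like disappearance.

I therefore need areas from photographs. I will clamp each filter flat and image it in darkfield, giving the smallest fragments over 50 pixels each. Then I will blur lightly and apply local thresholds, starting with windows of 49 and 9 pixels for large and small pieces. Several hand-marked images will let me tune the settings and check misses and false detections separately.

For identity, I need one library-matched spectrum of about 20 s near each centre. The summed optical area of confirmed film, divided by compost mass, goes into my curve.

Not every lab sees the same loss, so I cannot borrow a correction. I will overlay early and late maps on their photographs and divide mapped area by confirmed optical area to learn our own recovery.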